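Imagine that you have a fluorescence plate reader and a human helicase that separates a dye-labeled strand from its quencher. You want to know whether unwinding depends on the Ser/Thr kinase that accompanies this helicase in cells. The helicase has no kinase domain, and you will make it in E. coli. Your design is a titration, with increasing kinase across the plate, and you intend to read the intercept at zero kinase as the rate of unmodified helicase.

Think about what that intercept measures. It is the rate when you have added no kinase, and it tells you nothing about what the protein already carries. The Arabidopsis ubiquitin ligase SINA2 has no kinase domain, yet it is phosphorylated on serine or threonine straight out of E. coli. Take that phosphate off and much of its activity in vitro goes too. Supply its partner kinase and much returns. One ligase does not predict a helicase, but it gives us good reason to look.

First, dialyze your protein against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, and save an as-purified sample.

Second, give a portion lambda phosphatase in its reaction buffer for two hours at 30 °C. Incubate a mock without enzyme, since warmth alone can cost a protein activity. Then remove or inhibit the phosphatase, handling both tubes alike.

Third, put phosphate back on some of the stripped helicase. Use your kinase for one hour at 30 °C in 50 mM HEPES-KOH pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP. Run kinase-dead enzyme in parallel.

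Fourth, measure unwinding with equal amounts of helicase in matched buffers, and run every sample on a phospho-Ser/Thr blot and a tag blot. If phospho-signal and unwinding go down together and come back together, phosphorylation supports the activity. Before saying it is essential, you would want to mutate candidate sites.

Notice that your original titration might rise perfectly well, since a protein with some phosphate can still gain activity from its kinase. A rising curve would therefore give you no warning about the intercept. So keep the titration, and if phosphatase brings signal or unwinding below the mock, take your baseline rate from the dephosphorylated wells.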